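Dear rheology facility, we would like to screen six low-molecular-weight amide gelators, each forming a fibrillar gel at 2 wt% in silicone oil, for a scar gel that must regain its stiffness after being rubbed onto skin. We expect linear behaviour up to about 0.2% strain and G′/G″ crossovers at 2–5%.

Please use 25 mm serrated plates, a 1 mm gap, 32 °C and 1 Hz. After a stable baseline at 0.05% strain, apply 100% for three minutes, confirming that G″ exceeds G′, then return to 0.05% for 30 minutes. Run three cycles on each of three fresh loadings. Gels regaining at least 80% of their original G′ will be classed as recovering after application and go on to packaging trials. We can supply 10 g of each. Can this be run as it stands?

Your quantities and measuring conditions look workable. Each loading takes about 0.5 mL, so 10 g is ample, 0.05% strain is comfortably within the expected linear range, and serrated plates limit wall slip. Evaporation should not matter at 32 °C, assuming a nonvolatile silicone oil.

What needs more thought is whether the breaking step represents application. A strain of 100% is far beyond your crossovers, so the gels should yield. At 1 Hz, however, the peak shear rate is only about 6 per second, and the material simply rocks back and forth. Rubbing at an assumed 10 cm/s across a 0.1 mm film gives about 1,000 per second, with strains of hundreds per stroke.

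That difference matters less for networks held by rapidly reversible bonds, which rebuild much the same way however they were broken. Your gels depend on assembled fibers. Modest oscillation may only loosen junctions or open a fracture plane that readily heals, while rubbing may shorten, align or clump fibers that need heating to regrow. G″ exceeding G′ cannot distinguish these cases, and neither can repeating the cycle. Your gels may survive both treatments, but there is a real risk of sending a false pass to packaging. Fast rotation at a 1 mm gap would tend to eject the sample, so it is a poor substitute.

I am confident that the protocol works as a first screen, but it establishes only recovery after yielding. We should run it as written, then add a rubbing test for the gels that pass. Rub fresh material as a thin film on a nonabsorbent surface at 32 °C, collect and load it, and advance only gels that reach, within 30 minutes, 80% of the G′ of an identically loaded, unrubbed portion.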